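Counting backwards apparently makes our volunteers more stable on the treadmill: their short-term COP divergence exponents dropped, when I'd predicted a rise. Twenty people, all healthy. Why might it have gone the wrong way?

My best bet is that the drop is real. Healthy people have attention to spare on a treadmill, and a mild distraction can make walking more automatic. Counting can also act as a metronome. A lower exponent only means slower divergence of the COP pattern, though, so it needn't mean better balance.

The next possibility is that counting made the signal noisier. Speech or wandering on the belt can push nearest neighbours further apart initially, leaving less room to diverge and flattening the slope. Also check the design: if counting always came second, familiarisation could explain it, and if cadence changed, you need to reanalyse equal numbers of strides, resampled to average 100 points per stride, with identical embedding.

The quickest test is to overlay the mean divergence curves, plotted until they level off. A similar start with a slower rise supports a real change, whereas a higher start with the same plateau suggests noise, so remove slow drift and refit. Check your fitting window too. Mediolateral COP can keep rising quickly for about two strides and anteroposterior for longer, so a step or stride fit may catch only part of the rise. If so, see whether the drop survives fitting from 10% to 90% of the rise. Then compare step width and stride time variability. Wider, shorter steps suggest caution, while steadier timing at the same width suggests automaticity or pacing.

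If it's still unclear, retest a few people in counterbalanced order with normal walking, easy counting aloud and silent serial sevens. A drop with easy counting alone points to rhythm or speech, while one with silent sevens points to attention.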